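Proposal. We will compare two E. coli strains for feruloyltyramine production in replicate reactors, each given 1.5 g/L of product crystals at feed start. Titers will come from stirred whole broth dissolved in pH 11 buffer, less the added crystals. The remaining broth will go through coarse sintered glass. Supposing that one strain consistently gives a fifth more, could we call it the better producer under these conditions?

Review. The added crystals might seem to inflate the titers, but they are subtracted. More interesting is that solid grows on supplied particles and then meets a filter. Spreading growth over many particles can leave them fine enough to obstruct flow, which is probably why seeded feruloyltyramine broths tend to clog.

To distort this comparison, however, clogging would have to come before the measurement. Your samples never pass through the filter, and the alkaline buffer dissolves large and small particles alike. The harvest may well be slow, but that cannot change the titers. You could call that strain the better producer, so seed both alike and assay as proposed.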